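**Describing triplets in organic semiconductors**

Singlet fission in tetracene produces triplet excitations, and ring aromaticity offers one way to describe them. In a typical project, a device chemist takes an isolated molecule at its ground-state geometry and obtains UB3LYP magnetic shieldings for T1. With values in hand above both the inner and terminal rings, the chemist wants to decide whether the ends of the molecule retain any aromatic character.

Weakly responding rings should not be classified from UB3LYP alone. In shorter acenes, its triplet NICS(1)zz values lie around 10–30 ppm to the antiaromatic side of full π-space CASSCF, even when spin contamination is negligible. A reading near +10 ppm is thus compatible with a nonaromatic ring. The gap may narrow in longer acenes, but evidence is limited, and no fixed offset is justified.

Full π-space CASSCF with gauge-including atomic orbitals (GIAO) is preferred. Tetracene, however, requires eighteen electrons in eighteen orbitals, which is often unaffordable. The practical substitute pairs UB3LYP with UHF, whose error tends to run the other way.

1. Perform both GIAO calculations with one geometry and one basis.
2. Evaluate NICS(1)zz = −σzz from the orbital contribution, 1 Å above each ring center, with z normal to the plane.
3. Assign aromaticity when both values are clearly negative and antiaromaticity when both are clearly positive.
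4. When modest values differ in sign, quote both and describe the ring as probably nonaromatic.

The two values are not guaranteed limits. For a doubtful ring, map the isotropic shielding. Strong antiaromaticity appears as a deshielded interior, with bond shielding weakened and displaced outward.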